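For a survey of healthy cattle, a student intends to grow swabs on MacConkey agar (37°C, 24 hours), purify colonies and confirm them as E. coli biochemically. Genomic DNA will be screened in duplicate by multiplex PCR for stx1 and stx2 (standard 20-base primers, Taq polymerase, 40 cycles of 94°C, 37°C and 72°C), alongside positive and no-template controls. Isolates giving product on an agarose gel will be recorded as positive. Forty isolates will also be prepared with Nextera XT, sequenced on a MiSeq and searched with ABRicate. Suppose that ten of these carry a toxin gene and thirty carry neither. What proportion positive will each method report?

The number that stands out is the 37°C annealing step. Typical 20-base primers melt at roughly 55–60°C, so you would be annealing about 20°C too low, where a match of only eight or so bases at the 3′ end, helped by partial pairing upstream, can prime Taq.

A 5 Mb genome offers about ten million positions across both strands, and a given eight-base sequence occurs once in roughly 65,000. That gives around 150 sites per primer, or 600 for four primers, and roughly tens of inward-facing pairs within 2 kb. Once copied, these products carry perfect primer sites. Forty cycles allow up to a trillionfold amplification, so even inefficient starts can reach visibility, especially in negative isolates where no true target competes for reagents.

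Your controls could miss this. The positive will give product, while the no-template control has no genome to misprime on. Duplicates will probably repeat the error. Sequencing at ordinary coverage should find the real genes, apart from an occasional assembly gap.

Expect sequencing to report about 25% (10 of 40), and PCR scored on any product to report close to 100%, often with multiple bands. Have the student optimise annealing around 55–60°C, use about 30 cycles, include stx-negative E. coli DNA and score only bands of the expected sizes. PCR should then also give about 25%.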